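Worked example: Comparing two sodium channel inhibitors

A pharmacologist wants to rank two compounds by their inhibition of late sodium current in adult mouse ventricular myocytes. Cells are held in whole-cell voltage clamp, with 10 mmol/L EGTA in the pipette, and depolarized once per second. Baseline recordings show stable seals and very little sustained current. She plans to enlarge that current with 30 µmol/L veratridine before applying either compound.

A micromolar dose is appropriate. Veratridine needs titrating from nanomolar levels when myocytes are intact and paced, since longer depolarizations and accumulating sodium can then drive calcium overload. In this preparation, the amplifier sets the voltage while the pipette dialyzes sodium and buffers calcium. That amplification is absent, and enough channels must be modified to give a measurable current.

She should proceed as planned, let the current stabilize, and apply each inhibitor. After subtracting the current remaining in saturating tetrodotoxin, she can calculate block as 1 − (late current with inhibitor)/(late current before inhibitor).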